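Which errors survive repetition? I've been reading about soil surveys that amplify one gene from all the bacteria present. A group expected to amplify poorly can take an excessive share of reads, possibly because others fare worse. Exposing this takes a separate measurement, such as group-specific quantitative PCR.

Then there are draft bacterial genomes, which lose transfer RNA genes lying in repeats longer than a read. Sequencing five times deeper leaves much the same holes. That loss is computational, but in both cases the procedure has favourites and keeps them on every run.

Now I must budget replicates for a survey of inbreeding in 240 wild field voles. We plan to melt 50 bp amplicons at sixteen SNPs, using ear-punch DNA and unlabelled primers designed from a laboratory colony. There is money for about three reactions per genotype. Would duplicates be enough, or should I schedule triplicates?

Every replicate would use the same primers on the same possibly unequal templates, so agreement can't establish accuracy. A chromosome resembling the colony's could be my inflated soil group, and its partner my vanished genes. I'd overestimate inbreeding very reproducibly.

Neither reading tells me which mismatches count. Limited plant evidence does: even one at a primer's 5' end can shift a heterozygote toward the perfectly matched homozygote, probably through lopsided amplification. To check in voles, I'll settle for duplicates and put the savings into a pilot of 24 diverse animals. Multiple heterozygote shapes will flag an assay. I'll sequence 500 bp with outside primers from every curve group, since complete dropout would look normally homozygous, and replace assays with variable primer sites before booking the survey.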